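A preparative step can alter more groups than intended, leaving products that are wrongly attributed to the starting sample. A protein synthesised in cell lysate, for example, may acquire phosphates from the lysate's enzymes. In a later degradation assay it reaches a protected state early, and so seems less degradable than it is.

Similarly, a kinase supplied to phosphorylate a peptide for crystallography probably also modifies the linker joining it to its partner protein. The linker can then bind in the peptide's place and be mistaken for it in a blurry map.

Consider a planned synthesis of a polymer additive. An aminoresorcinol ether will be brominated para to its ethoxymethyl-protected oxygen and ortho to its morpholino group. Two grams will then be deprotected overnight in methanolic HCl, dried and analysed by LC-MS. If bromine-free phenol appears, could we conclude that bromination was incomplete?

The acid stands where the lysate and kinase stood, between the material of interest and its examination, and the activated brominated carbon is its possible second target. Bromine lost there would be blamed on a bromination that had worked, so the conclusion is unsafe.

In related aminocatechols, HCl can remove bromine and also replace it with chlorine, probably because bromination reverses in acid. For this ring that remains a suspicion. Analyse the protected intermediate first, and look after deprotection for a 3:1 chlorine isotope pair 44 units below the bromine-79 product. Then test an acid matched to the halogen. Slowly add about 4 equivalents of acetyl bromide to a small portion in dry methanol at −60 °C, stir for 30 minutes, leave about 12 hours at room temperature, and evaporate to the hydrobromide. If HCl was responsible, both impurities should diminish or disappear.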